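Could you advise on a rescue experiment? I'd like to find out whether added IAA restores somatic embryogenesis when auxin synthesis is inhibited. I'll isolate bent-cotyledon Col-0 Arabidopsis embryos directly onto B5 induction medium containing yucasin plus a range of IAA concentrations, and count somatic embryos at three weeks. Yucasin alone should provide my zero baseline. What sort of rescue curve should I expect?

Expect your baseline explants to die, which would make the curve uninterpretable as a rescue of embryogenesis. Yucasin straight after isolation kills all these embryos, probably because it arrives so early. With one inhibitor-free day first, they survive well enough to assay.

Establish the baseline before adding IAA. Compare immediate yucasin, the same dose from day 1, and matched solvent, replating every group on day 1. Record survival at one and three weeks. If both treated groups die, try less yucasin or fresh stock. If only immediate treatment kills, start your rescue series after a one-day preculture.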